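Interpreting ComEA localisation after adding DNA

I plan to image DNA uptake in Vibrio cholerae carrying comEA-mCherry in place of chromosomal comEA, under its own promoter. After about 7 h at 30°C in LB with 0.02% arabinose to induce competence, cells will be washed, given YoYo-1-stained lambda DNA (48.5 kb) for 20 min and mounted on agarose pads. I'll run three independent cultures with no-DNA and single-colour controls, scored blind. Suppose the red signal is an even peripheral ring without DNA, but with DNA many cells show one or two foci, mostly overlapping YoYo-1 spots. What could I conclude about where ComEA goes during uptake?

Let's follow the red signal first. ComEA-mCherry is made from its own promoter and exported to the periplasm, where mCherry folds well, giving us the ring. Unexported protein would fill the cytoplasm, and clipped-off mCherry would stay diffuse, so neither explains DNA-dependent spots.

Could the tag make clumps? It would have to leave the protein dispersed without DNA, then cluster it within 20 minutes just where DNA sits. With an essentially monomeric tag and native expression control, that is much less likely than ComEA simply binding DNA, though the tag might alter focus size or lifetime.

Now we follow the green. Lambda DNA can remain free, stick outside the cell, enter the periplasm, or pass into the cytoplasm as a single strand, losing most of its dye. A green spot alone therefore doesn't show entry, but wholly external DNA has no easy way to gather a periplasmic protein. Our single-colour controls cover bleed-through.

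We can conclude that ComEA redistributes from throughout the periplasm into foci at the DNA, most plausibly binding it as it enters. The images don't show that ComEA pulls DNA in, or that the whole molecule has entered or reached the cytoplasm.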